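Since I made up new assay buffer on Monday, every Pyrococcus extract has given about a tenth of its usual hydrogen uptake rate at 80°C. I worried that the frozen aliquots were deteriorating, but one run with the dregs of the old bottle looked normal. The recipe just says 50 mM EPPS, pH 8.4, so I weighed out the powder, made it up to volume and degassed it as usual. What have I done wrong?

It sounds as though you didn't adjust the pH. EPPS powder is normally the free acid, which gives a solution at roughly pH 5 to 6, and the recipe assumes you will titrate it to 8.4. Hydrogen uptake is much slower at acidic pH. The normal run with the old buffer shows that your aliquots are fine.

Check the new bottle with a meter or pH paper, alongside any remaining drops of the old one at the same temperature.

- If it is acidic, remake it. For one litre, dissolve 12.6 g of EPPS in 800 mL of water, titrate to 8.4 with NaOH, then make up to volume and degas. Expect to need about 35 mL of 1 M NaOH at room temperature. You can also titrate Monday's batch and degas it again.
- If it is only moderately below the old buffer, the original may have been adjusted for 80°C. EPPS drops by roughly 0.6 to 0.8 pH units on heating that far, so match the old bottle's reading.
- If the pH matches, suspect residual oxygen, especially if there is a lag. Replace the stopper, degas again and saturate with hydrogen. Failing that, use fresh powder and water.

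Confirm the fix with one extract, then repeat the measurements made since Monday. Add the base and the adjustment temperature to the written recipe.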